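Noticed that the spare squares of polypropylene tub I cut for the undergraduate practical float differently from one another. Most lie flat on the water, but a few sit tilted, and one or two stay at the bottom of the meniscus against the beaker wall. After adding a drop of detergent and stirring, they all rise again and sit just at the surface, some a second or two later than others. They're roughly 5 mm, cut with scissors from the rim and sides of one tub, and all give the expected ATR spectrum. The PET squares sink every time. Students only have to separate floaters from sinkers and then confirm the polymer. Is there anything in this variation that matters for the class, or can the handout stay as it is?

Nothing here matters for the result, and the handout can stay as it is, provided it includes the detergent and stirring. All the polypropylene squares float once wetted, the PET always sinks, and ATR confirms the identity, which is everything the students need.

The variation comes from surface tension. On a 5 mm square, the forces at the waterline are comparable to or larger than the weight, so a burr from the scissors, a slight curve or an attached bubble is enough to tilt it or hold it in the meniscus by the wall. Detergent lowers the surface tension and helps the water wet the plastic, leaving density to decide the outcome. Polypropylene, at about 0.90 g/mL, is only a little less dense than water, so it rises gently and sits low. A second or two between pieces is what you would expect from differences in thickness between rim and sides, their orientation, and how deep the stirring carried them. PET, at about 1.38 g/mL, is nowhere near the dividing line.

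If that step isn't already written in, one sentence will do: "Add one drop of detergent, push the pieces under, stir gently and wait ten seconds before sorting." Pushing them under is useful because a dry PET square laid carefully on plain water can sit on the surface and pass for a floater. One drop per beaker is plenty, as foam makes the pieces harder to see.

On the day, have students rinse the squares and blot them dry before ATR, so that water and detergent don't add bands to the spectrum. The flat pieces from the sides will make better contact with the crystal than those from the rim. If anyone asks about a tilted square, demonstrators can have them poke it under and watch it come back up.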